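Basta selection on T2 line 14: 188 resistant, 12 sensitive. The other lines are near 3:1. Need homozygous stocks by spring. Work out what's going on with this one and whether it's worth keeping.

Line 14 most likely has two unlinked insertion loci. A 15:1 ratio predicts 187.5 resistant and 12.5 sensitive out of 200, almost exactly your result, whereas 3:1 predicts 50 sensitive. Weak selection is unlikely if the other lines were treated alongside it and the survivors are making healthy true leaves.

I'd keep the seed as a backup and take three or more of the 3:1 lines forward. Grow about 12 resistant T2 plants from each, harvest individually, and test 50 to 100 T3 seeds per plant. About a third of the families should be fully resistant, and those are your homozygous stocks. Check expression too, since a single locus can contain tandem copies and become silenced.

If line 14 has expression or a phenotype you need, it can be cleaned up:

- Harvest about 30 resistant T2 plants separately and look for T3 families segregating 3:1. About 4 in 15 should, and these carry one locus.
- Self resistant plants from those families and identify fully resistant T4 batches, rechecking expression because the two loci may differ.

That costs an extra generation, roughly two to three months in Arabidopsis, so start now if you want it by spring. Fully resistant T3 families from line 14 aren't a safe shortcut, because one fixed locus hides segregation of the other.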